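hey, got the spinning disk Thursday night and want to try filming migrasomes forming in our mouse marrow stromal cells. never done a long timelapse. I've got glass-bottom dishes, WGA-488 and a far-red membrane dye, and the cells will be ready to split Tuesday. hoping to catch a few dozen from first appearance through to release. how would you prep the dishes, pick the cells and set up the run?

I'd split Tuesday as planned, reseed for imaging Thursday morning, and film overnight with WGA-488 alone. It shows fibres and migrasomes well, while lipophilic dyes can leave lookalike specks.

- Coat with 10 µg/mL fibronectin for an hour at 37 °C, rinse, and seed at about 1,000 and 3,000 cells/cm² in separate dishes. Seed a backup Wednesday evening.
- Add 1 µg/mL WGA in complete, phenol red-free medium 30 minutes ahead and leave it in. Let the dish settle on the stage at 37 °C with 5% CO2 and humidity.
- Pick 15 to 20 isolated cells that already have fibres. For polarised ones, frame the rear with room to move. Human marrow stromal cells also form migrasomes while stationary, as their edges retract, and yours may too, so include a few stationary cells with fibres and frame their whole perimeter. Skip huge flat cells without fibres and small, macrophage-like ones.
- Use 40x or 60x with hardware autofocus, taking three to five slices 0.5 µm apart from the glass up, every 5 minutes for 12 to 14 hours. Start with low laser power and 100 ms exposures.

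Watch the first half hour. If cells round up or bleb, cut the light or positions. WGA can affect motility, so compare with an unstained dish, and try the far-red dye if only the stained cells stall.

Formation to release can take hours, so expect many incomplete tracks, and define release beforehand as the fibre breaking. Check disk space and turn off automatic updates before you leave.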